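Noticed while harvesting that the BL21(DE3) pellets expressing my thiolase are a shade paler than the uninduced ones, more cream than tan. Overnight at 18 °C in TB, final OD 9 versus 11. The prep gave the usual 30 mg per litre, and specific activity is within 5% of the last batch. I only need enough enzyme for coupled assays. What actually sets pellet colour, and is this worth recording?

It's worth one line in your notebook, but nothing is wrong. With normal yield and specific activity, the enzyme is fine for your coupled assays.

The tan comes mostly from haem in cytochromes, flavins and iron-sulfur proteins, plus brown material carried over from the TB. Light scattering matters too, so cell size, packing and any inclusion bodies change the shade.

Your induced cells are making lots of a colourless protein and stopped at a slightly lower density, so they probably just contain less pigment per gram. Note "induced pellet cream, uninduced tan" beside the ODs, yield and activity, and carry on.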